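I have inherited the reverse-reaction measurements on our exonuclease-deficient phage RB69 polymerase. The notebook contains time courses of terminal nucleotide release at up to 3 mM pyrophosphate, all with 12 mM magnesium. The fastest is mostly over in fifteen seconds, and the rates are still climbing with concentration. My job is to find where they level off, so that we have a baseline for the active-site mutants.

I should put pyrophosphate with the enzyme–DNA, start by adding magnesium, and titrate to about 11 mM. Stopping at the roughly 5 mM solubility limit would waste useful range, because fresh mixtures take about 30 seconds to precipitate. I will time the clouding myself and sample before it.

I will fit k = kmax[PPi]/(Kd,app + [PPi]) without scaling for metal occupancy, since moderately slower chemistry hardly matters when another step limits the rate. That is unverified for this enzyme, so if early rates drop at the top, I will repeat with extra magnesium.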